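A neuroscientist would naturally take normal calcium signals in an axon to mean normal firing. Yet fly memory neurons expressing the sodium channel NaChBac for several days can give such signals while barely spiking, probably because slow depolarisations also open calcium channels.

A protein chemist might equally trust a good yield from bacteria engineered to insert phosphoserine. Without the termination factor RF1, however, failed insertions are filled with ordinary amino acids, and the protein still accumulates. Each signal has more than one possible source.

**Exercise**

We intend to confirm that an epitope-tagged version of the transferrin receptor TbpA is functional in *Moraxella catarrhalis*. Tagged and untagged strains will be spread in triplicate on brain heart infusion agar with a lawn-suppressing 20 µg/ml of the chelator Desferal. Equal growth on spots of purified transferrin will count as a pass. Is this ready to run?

**Solution**

The plan infers a working mechanism from its product, and so will overrate it if something else makes that product. Growth stands in for calcium or yield, and the unnoticed source is probably iron leaking from transferrin to other transporters. A receptor ruined by its tag would pass.

It is not ready, because TbpA-null cells grow like wild type on these clean plates. First titrate a null beside the untagged strain over 10–50 µg/ml. Then assess the tagged strain at both ends of the interval where the null fails and the untagged strain thrives, expected to be 30–50.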